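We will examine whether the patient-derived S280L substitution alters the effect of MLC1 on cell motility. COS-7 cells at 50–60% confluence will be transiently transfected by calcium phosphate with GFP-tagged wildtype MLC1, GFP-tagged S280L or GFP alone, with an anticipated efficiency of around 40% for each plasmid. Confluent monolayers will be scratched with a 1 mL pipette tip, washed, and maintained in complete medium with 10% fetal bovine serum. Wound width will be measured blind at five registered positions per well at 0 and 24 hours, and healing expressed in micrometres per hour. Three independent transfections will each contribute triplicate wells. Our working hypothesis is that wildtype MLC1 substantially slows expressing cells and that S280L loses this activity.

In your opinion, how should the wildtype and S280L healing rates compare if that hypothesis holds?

The untransfected majority will dilute the effect. If 40% of cells express wildtype MLC1 and their speed falls by 50–75%, simple averaging gives 20–30% slower closure. Untransfected cells can overtake slow ones and shrink that difference, but in a confluent sheet with two in five cells slowed, those cells also obstruct their neighbours, so complete masking is less likely than partial masking.

Proliferation could contribute, since COS-7 cells double roughly daily in serum. However, even arresting every expressing cell would reduce final cell numbers by only about 20%, and early closure depends largely on migration and spreading. Any such suppression would add to the predicted difference.

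The gap should also last. A 1 mL tip leaves roughly 1 mm, while two edges advancing at roughly 10–15 µm per hour cover 500–700 µm in 24 hours. Transient expression should persist if you scratch a day or two after transfection.

I would therefore expect wildtype wells to heal more slowly than S280L wells, by roughly 10–25%, with S280L close to GFP alone. That will understate the slowing per expressing cell. A fluorescence image at 24 hours showing wildtype cells lagging behind the front would support attributing it to motility.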